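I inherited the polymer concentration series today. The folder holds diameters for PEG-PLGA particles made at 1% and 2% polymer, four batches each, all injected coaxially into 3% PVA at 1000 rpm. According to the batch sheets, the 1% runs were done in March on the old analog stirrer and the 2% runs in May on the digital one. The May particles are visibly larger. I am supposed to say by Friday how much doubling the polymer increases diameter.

More polymer should give larger particles, so I am tempted just to divide the means. But that ratio also contains the change of stirrer, and a different model can shift diameter by something like a third at an identical setting.

Can I argue that away? With diameter going roughly as 1/rpm, such a shift would need one unit to run near 750 while showing 1000. That sounds unlikely, yet the calculation assumes speed is all that differs. Magnetic coupling and plate design could matter too. The small scatter is no help either, because all four May batches would carry the same offset.

I need new batches. The quickest useful set is three at 1% on the digital unit, using May's beaker, bar and needle, with at least 200 particles sized from each. Then I can compare log batch means within one instrument. Too little is known about stirrer bias to borrow a correction, or even a direction.

If Friday comes first, I will report both sizes and say that concentration and stirrer changed together.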